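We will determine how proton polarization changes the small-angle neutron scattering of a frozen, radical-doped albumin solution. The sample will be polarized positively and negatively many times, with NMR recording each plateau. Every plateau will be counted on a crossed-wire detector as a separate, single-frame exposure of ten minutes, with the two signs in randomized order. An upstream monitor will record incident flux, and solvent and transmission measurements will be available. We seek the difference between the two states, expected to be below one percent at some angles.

The analysis will use conventional state-by-state reduction. Each exposure will be normalized to the upstream monitor, corrected for transmission and background, and radially averaged. We will then calculate ΔI(Q) = mean I₊(Q) − mean I₋(Q), estimating uncertainty from the scatter among repeated exposures. The fit will use the NMR polarizations and include polarization-dependent incoherent scattering.

Small differences on wire detectors require extra care when a repeating sequence of frames is synchronized with the reversals. A readout pattern tied to frame position then coincides with polarization state and persists through averaging. In that design, one subtracts the time-dependent part of a blank acquired with the same sequence.

Our exposures each consist of one frame, acquired in the same way whichever sign is present. There is no position within a frame cycle that could distinguish positive from negative polarization, and the random order keeps slow drift from systematically following the sign. No beam time will therefore be assigned to a frame-cycled blank or to pixel phase maps. The ordinary solvent measurement will serve for background, and the remaining time will go to further sample exposures.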